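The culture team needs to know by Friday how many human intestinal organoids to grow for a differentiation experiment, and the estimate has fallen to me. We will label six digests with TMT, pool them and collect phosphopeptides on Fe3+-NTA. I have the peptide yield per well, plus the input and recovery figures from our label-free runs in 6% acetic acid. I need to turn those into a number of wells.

The natural first move is to divide our usual input by the yield per well. That assumes recovery stays the same after labeling, whereas TMT phosphopeptides can wash straight through in our usual acid. I could order too little and never see a warning in the channel ratios.

I should reduce the loss before budgeting for it. I will label leftover digest and load it onto a tip equilibrated with 0.5% acetic acid in water, roughly pH 3, using that solution to dissolve the sample too. A matching aliquot in 6% will show whether the change helps here.

For each condition, I will spike labeled phosphopeptide standards into parallel portions, either ahead of the tip or into the eluate. The early spike's signal over the late spike's gives recovery. I must check that our old figure was measured comparably.

The required pooled input is then usual input × unlabeled recovery / labeled recovery. Dividing by six and by yield per well gives wells per sample. No general recovery percentage exists to borrow, so the order waits for this measurement.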